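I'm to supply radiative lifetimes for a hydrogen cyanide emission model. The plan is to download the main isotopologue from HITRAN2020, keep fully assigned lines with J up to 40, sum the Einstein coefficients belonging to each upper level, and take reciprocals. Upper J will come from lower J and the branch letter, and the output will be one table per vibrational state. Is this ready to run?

The arithmetic is easy, but membership of every sum depends on a label that someone else attached. When a sorting key is wrong, one group loses a member and another gains a stranger, and the software has no reason to complain.

My key is the branch letter. If a strong decay is filed under a neighbouring J, its true level will seem to live too long, and the recipient too briefly. With transfers in both directions, I couldn't even assign a sign to the error. And the risk is real here: for this isotopologue and release, roughly two in five fully assigned lines have the wrong branch, although positions, intensities and lower states are intact. The cause is unknown.

So the labels need repairing before I sum anything. I'll trace the parent list through the reference codes and pair lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Branch, upper J and upper parity stay out of the match. Where the labels disagree, I'll use trusted energies to see whether J′ = J″ − 1, J″ or J″ + 1 reproduces E″ + ν. Then I'll correct branch and parity, keep the originals, check each Einstein coefficient against its intensity using the corrected upper degeneracy, and form the sums on the corrected upper levels, adding from the parent list any decays that my selection lacks, since omissions make lifetimes too long.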